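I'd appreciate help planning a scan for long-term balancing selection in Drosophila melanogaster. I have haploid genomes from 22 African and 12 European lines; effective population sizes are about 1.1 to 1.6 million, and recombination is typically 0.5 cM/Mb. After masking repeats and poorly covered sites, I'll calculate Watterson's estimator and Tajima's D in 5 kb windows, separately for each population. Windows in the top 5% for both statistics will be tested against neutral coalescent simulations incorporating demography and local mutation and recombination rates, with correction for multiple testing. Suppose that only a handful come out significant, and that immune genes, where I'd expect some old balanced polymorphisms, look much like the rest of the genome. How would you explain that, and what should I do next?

The signal begins as mutations accumulating between two old allelic lineages. Neighbouring sites retain that excess divergence only while they stay linked to the selected site, and recombination continually moves them between backgrounds. At 0.5 cM/Mb, the rate is 5 × 10⁻⁹ per base per generation, so 4Nr is roughly 0.02 to 0.03 per base. The characteristic distance, 1/(4Nr), is only about 30 to 45 bases. Even allowing for the absence of male recombination, the detectable footprint should span a few hundred bases at most, and gene conversion erodes it further.

Masking removes some of what survives, because divergent haplotypes can map poorly and duplicated immune genes may be excluded. This could hide particular loci, but it is unlikely to flatten the whole scan unless much of the relevant sequence is lost.

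The larger loss comes with averaging. As a rough illustration, a 200-base stretch with three times the usual diversity raises a 5 kb window's value by just 8%, well within background variation. Tajima's D is similarly dominated by the other 4,800 bases. Such a window will seldom reach the top 5% for both statistics, and the simulations cannot recover a locus already discarded. For 5 kb to suit the signal, recombination would need to be at least tenfold lower, or selection would have to maintain an extended haplotype.

The likeliest explanation is therefore low power from oversized windows. Few hits and unremarkable immune genes would be expected even if old balanced polymorphisms were present. The next step is to simulate balanced sites under the fitted demography and compare power for overlapping windows of about 100, 200, 500 and 1,000 bases. Rescan at the best scale with recalibrated thresholds, ideally adding a site-centred statistic such as beta, and check the surviving peaks for collapsed paralogues before reassessing immune genes.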